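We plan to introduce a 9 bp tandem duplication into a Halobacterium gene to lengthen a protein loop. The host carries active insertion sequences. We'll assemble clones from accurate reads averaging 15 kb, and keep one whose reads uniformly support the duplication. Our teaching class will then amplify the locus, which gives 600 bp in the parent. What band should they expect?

Leftover parental copies are the usual concern in a polyploid, but uniform read support deals with that.

A duplication this small, in a genome with mobile repeats, does resemble the trace of something larger. Short-read analysis with breseq can show an inserted element as just its doubled target, probably because the reads cannot cross it and its interior maps elsewhere. Your reads, however, are several times longer than an insertion sequence. They will cover the locus and both flanks continuously, so any element would be there in the assembly for you to see.

Take the duplication at face value and run your ordinary PCR. Expect 609 bp, practically indistinguishable from the parent on a routine agarose gel.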